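# A saturating-light reference is not a ceiling for plastoquinone reduction

A brief, intense treatment meant to define "100%" can fall short of a longer, gentler one. In the alga *Chlamydomonas reinhardtii*, about half of total plastoquinone (PQ) is reduced after 30 seconds of saturating light. Yet in cells grown photoautotrophically at 100 µmol photons m⁻² s⁻¹, roughly two-thirds is reduced under that growth light, or after five minutes of weak white light (30 µmol m⁻² s⁻¹) favoring photosystem II. Blocking plastoquinol (PQH₂) oxidation with the inhibitor DBMIB barely changes the reference, but passing that control does not make it an upper limit.

The usual approach scales samples between oxidized and reduced references and reads the result as the percentage reduction of the photoactive pool, the PQ serving photosynthesis. But whole-cell extracts also contain stored PQ, whose contribution the scaling assumes is constant. The result is an index that can exceed 100%, and capping it discards information.

The likely reason for the overshoot is exchange between photoactive and stored PQ during illumination, although reference and test cells might instead start with different amounts of stored PQH₂.

To check your system, split each replicate culture between two filters with equal handling time, giving one the saturating reference and the other your most reducing experimental light for its usual duration. If the experimental sample is consistently more reduced, the reference is not your ceiling.

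**What to do**

- Measure F = PQH₂/(PQ + PQH₂). One workable method is to illuminate 10–15 million cells on a glass-fiber filter, grind rapidly in dry ice-cold ethyl acetate under the treatment light, and compare PQH₂ by HPLC in aliquots with and without 5 mM NaBH₄, which reduces all PQ.
- For workable references, use 30 seconds of white light at 2,000 µmol m⁻² s⁻¹ (F_red) and ten minutes of far-red light above 700 nm at 50 µmol m⁻² s⁻¹ (F_ox).
- As a first remedy, try reporting F ahead of the index. It is independent of the references, though it does not isolate the photoactive pool.
- Leave the index, 100 × (F − F_ox)/(F_red − F_ox), uncapped. Its denominator, about 0.3 here, magnifies error, so small overshoots can be inconclusive.

The overshoot is known in one CO₂-supplemented strain illuminated on filters. Whether it extends to other strains or species, acetate-grown cells or illuminated suspensions isn't established. On average, the usual scale accommodates light favoring photosystem I and dark anoxia. Cells grown and measured in white growth light at 50 µmol m⁻² s⁻¹ roughly match the saturating reference.

By default, treat that reference as a calibration point that illuminated samples may exceed, and keep values above 100%.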